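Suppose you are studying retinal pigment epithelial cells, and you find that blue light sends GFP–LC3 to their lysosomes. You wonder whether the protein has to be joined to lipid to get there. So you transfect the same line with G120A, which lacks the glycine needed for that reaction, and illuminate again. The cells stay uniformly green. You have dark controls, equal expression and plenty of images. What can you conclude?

A cell expressing mutant LC3 goes on making and lipidating its own LC3. You cannot see that protein, but it may be recruited in preference to your mutant. So far, then, you know only that G120A was not recruited while lipidated LC3 was available.

To learn more, take lipidation away from the whole cell. Use an ATG5 knockout, and check that even chloroquine produces no LC3-II band. Put each reporter separately into knockout and parental cells, and count puncta with and without light. Subtract each combination's own dark count, since knockouts build up p62 aggregates that can trap LC3.

Now look at the knockouts. If light brings both reporters to lysosomes, the lipid is dispensable, and your first impression was backwards. If the lysosomes are still there but only normal LC3 in parental cells responds, you have support for a requirement.

I should tell you that the evidence for this masking is limited, and competition is only a proposed cause. Your diffuse mutant might mean exactly what you thought. The knockout is how you find out.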